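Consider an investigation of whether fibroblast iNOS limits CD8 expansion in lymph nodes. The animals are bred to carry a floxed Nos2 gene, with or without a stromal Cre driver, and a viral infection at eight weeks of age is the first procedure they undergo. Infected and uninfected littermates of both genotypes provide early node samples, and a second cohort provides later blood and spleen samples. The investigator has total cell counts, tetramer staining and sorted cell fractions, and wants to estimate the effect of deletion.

When this question is addressed with radiation chimeras, there is reason for caution. Limited evidence indicates that irradiation and host iNOS deficiency together can prevent inflamed nodes from trapping lymphocytes, so that weak recruitment passes for weak expansion. Here, however, the deletion was obtained by breeding, and the mice had no treatment before infection. That combination is absent, and iNOS loss alone is compatible with normal swelling. The ordinary littermate comparison is appropriate.

First, use the sorted fractions to confirm that deletion is efficient in fibroblasts and spares leukocytes. This establishes which cells an effect can be assigned to.

Second, gate live, single CD8 T cells identically in every sample, using the uninfected animals to judge background tetramer staining.

Third, calculate the number of specific cells per mouse. Multiply the total live count from the same set of nodes by the fraction of live cells that are tetramer-positive CD8 cells. Report frequencies alongside these numbers.

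Fourth, compare log counts between the infected genotypes, treating each mouse as one observation. Welch's t test suits a single experiment, while a linear model can account for litter or experimental day. Back-transform the difference and its confidence limits to obtain a ratio of geometric means. With natural logarithms, the ratio is exp(mean log count in deleted mice minus mean log count in controls).

Fifth, analyze the later blood and spleen samples in the same manner. Effectors leave the nodes as the response matures, so an early nodal difference may subsequently be clearer at these sites.

Finally, interpret the estimate directly. A ratio convincingly above one supports the conclusion that iNOS in the targeted stroma restrains the response. A narrow interval around one argues against a large effect, whereas a wide interval means the experiment was too imprecise to decide.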